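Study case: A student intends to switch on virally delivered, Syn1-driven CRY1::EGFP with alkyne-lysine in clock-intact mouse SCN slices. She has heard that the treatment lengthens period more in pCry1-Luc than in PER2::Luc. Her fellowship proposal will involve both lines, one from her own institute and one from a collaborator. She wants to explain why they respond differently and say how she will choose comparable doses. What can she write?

**Question 1. How large is the difference, and why does it occur?**

At 1 mM, pCry1-Luc period grows by about an hour while PER2::Luc behaves like vehicle. At 10 mM, she should expect roughly one and a half to two hours in pCry1-Luc and just over one in PER2::Luc. A plan based on PER2::Luc alone would therefore throw away an effective dose.

The cause is not established. PER2 binds CRY1, and attaching luciferase to PER2 could alter that interaction, whereas pCry1-Luc mice have native PER2. The slices could also make different amounts of CRY1 at a given dose, perhaps through different virus batches, or the lines could differ in genetic background. She should present all three as candidates.

**Question 2. What experiment would narrow them down?**

She should culture both lines side by side, transduce them from one virus batch, and assign slices to vehicle, 1 mM or 10 mM. The highest dose needs extra slices, as damping makes some pCry1-Luc periods unmeasurable. For every slice she needs the change in period from baseline and the CRY1::EGFP signal. She must read that signal after the same length of induction throughout, because it goes on increasing for days. Periods alone would not distinguish making more CRY1 from responding more strongly to it.

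**Question 3. How should each outcome guide her dosing?**

If equally bright slices still differ between lines, sensitivity differs and she should calibrate the lines separately. That outcome fits genetic background as well as the fusion. If the difference remains at equal doses but vanishes at equal brightness, she should adjust doses to match expression. If it vanishes at equal doses, and the pilot was precise enough to find it, batch or cohort effects are more likely and she can leave doses uncorrected.

Her proposal should commit to this pilot and retain 1 mM, with that pCry1-Luc group powered for somewhat less than an hour.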